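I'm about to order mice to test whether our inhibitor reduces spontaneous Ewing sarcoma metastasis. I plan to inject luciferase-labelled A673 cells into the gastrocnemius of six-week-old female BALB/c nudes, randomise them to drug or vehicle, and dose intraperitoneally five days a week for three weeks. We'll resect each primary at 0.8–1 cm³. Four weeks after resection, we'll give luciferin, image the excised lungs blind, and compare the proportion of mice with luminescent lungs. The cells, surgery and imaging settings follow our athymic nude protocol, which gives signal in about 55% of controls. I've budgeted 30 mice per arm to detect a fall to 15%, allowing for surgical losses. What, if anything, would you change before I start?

The sample size rests on 55% of controls having luminescent lungs. If surgical losses leave about 25 mice per arm, a fall to 15% is detectable with roughly 80 to 85% power. That is adequate, but leaves little room for a lower control rate.

The 55% comes from the athymic nude protocol, whereas the order is for BALB/c nudes. Both lack a thymus, but mice sold as athymic nudes are usually outbred and have a different genetic background. Nudes retain natural killer cells and macrophages, which help determine whether circulating tumour cells survive in the lung, and their activity varies with background. Primaries could therefore grow normally while seeding the lungs at a different rate. If control incidence were 30%, the same proportional drug effect would be detected half the time at best, and the problem would remain invisible until the final imaging.

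Slower primary growth under treatment could masquerade as reduced metastasis, but resecting at a matched volume largely handles that. Three weeks of dosing should cover much of the seeding period for a tumour as fast as A673, so I would keep the schedule. Regrowth in the leg could contaminate whole-body images, but imaging excised lungs removes that source of light. Signal fades after excision, although established settings and blinded reading make a systematic difference between arms unlikely.

That leaves the host as the one stated departure from the conditions that produced the baseline. Nothing in the question requires a BALB/c background, and a pilot large enough to estimate its incidence would cost months and extra animals.

I would order the same athymic nude stock, from the same supplier, that gave the 55%, and keep 30 per arm and the remaining design. Before ordering, I would confirm the exact strain code in the earlier records. I cannot know that BALB/c nudes would develop fewer metastases, but I am confident that matching the stock is the better bet.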